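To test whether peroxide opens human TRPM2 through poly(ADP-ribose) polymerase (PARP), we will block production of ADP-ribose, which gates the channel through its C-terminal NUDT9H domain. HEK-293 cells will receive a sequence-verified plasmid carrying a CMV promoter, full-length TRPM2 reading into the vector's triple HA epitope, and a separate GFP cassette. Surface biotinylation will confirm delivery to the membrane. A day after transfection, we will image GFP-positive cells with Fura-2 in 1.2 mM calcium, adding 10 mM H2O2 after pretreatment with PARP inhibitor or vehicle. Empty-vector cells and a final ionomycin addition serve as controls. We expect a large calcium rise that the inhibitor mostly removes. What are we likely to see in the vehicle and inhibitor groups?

The proposed signal runs from peroxide through DNA damage, PARP and polymer breakdown to free ADP-ribose, which must then open TRPM2 and admit calcium. HEK-293 cells have the machinery for the early steps, 10 mM peroxide is ample, and 1.2 mM external calcium provides a steep inward gradient. That much oxidant can also release stored calcium and impair calcium pumps, but the empty-vector cells will reveal this background.

The less secure step is the conversion of ADP-ribose binding into opening. Because TRPM2 reads into the vector's epitope, every subunit carries roughly thirty or more extra residues attached directly to the end of NUDT9H. In the human channel, this domain must bind ligand, change shape and transmit that movement through contacts with neighboring domains. An extension there could disrupt gating while leaving assembly and trafficking intact. Some tags may be tolerated, but nothing stated establishes that this one is.

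The controls do not remove that risk. Sequencing confirms the intended fusion, GFP reports transfection, biotinylation shows surface delivery, and ionomycin shows that Fura-2 responds. All four could pass with a channel that cannot open. ADP-ribose would then accumulate to no effect in vehicle-treated cells, and blocking its production would change little. This could easily be misread as evidence that the peroxide response does not need PARP.

Nor can the high peroxide dose be relied on to bypass the defect. Oxidation may sensitize TRPM2 or release mitochondrial ADP-ribose, but those routes would still be expected to need working gating machinery.

My expectation, which remains untested for this fusion, is therefore a small or slow calcium rise in both vehicle and inhibitor groups, close to that of empty-vector cells, followed by a clear ionomycin response. I recommend restoring the native stop codon and running the inhibitor comparison with untagged TRPM2, using the separate GFP to select cells. That construct is much more likely to give the large, inhibitor-sensitive rise you predict.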